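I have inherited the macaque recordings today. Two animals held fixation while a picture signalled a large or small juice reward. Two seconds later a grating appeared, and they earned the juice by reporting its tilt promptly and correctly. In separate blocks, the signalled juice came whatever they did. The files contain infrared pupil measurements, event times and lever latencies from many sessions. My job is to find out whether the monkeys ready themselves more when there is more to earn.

The pupil lags behind the effort that drives it. If these animals prepare just before the grating, as people appear to, very little extra diameter will have built up by its onset. Averaging late diameter against a pre-picture baseline could hide the effect, and would probably bring in drift. I need the speed of dilation.

I will start with the blocks where juice had to be earned, since preparation pays there. After cleaning out blinks, I will align trials to the grating and average over all conditions. The beginning of the final rise sets my window's start, which I will lock before splitting by reward. About −700 ms is my first guess, but that comes from limited human evidence and may not fit monkeys.

In people, +300 ms is a reasonable end because cognitive responses take around 400 ms to appear. The grating could trigger a light reflex, so I will use +200 ms and check for earlier constriction in these animals.

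For diameter p and time t in seconds, I will compute Σ(t − mean t)(p − mean p) / Σ(t − mean t)². This needs no baseline subtraction. I will fit each session's condition averages and compare rewards within each monkey. Single-trial fits in a mixed model are another option, with identical mean slopes if the data are complete, but I would need to check their reliability.

Next I will see whether the ramp is roughly straight and whether nudging the window preserves the effect's direction. I will also re-baseline to the last 500 ms before the grating. A difference within the first 200 ms would point to preparation, though it reflects the same ramp and is not independent evidence. Later differences may inherit it.

I will believe the effort account more if steeper slopes go with faster lever presses, the effect shrinks with free juice, and size differences fade before feedback. Even then, I cannot rule out arousal. Mean diameter stays in as a secondary result.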